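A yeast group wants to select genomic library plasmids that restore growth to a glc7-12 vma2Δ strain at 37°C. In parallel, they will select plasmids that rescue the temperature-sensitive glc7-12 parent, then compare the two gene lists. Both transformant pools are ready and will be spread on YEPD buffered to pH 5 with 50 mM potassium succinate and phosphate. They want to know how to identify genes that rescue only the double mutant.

A hasty comparison would count every colony from the glc7-12 parent as a rescue, although that strain should grow on these plates with empty vector.

Colonies arise in two ways. If N viable cells are plated, a fraction r carry rescuing plasmids, and a fraction b of the others grow unaided, then:

Colonies ≈ N × [r + (1 − r)b].

Selection works only when b is much smaller than r. However, pH 5 YEPD suppresses the temperature sensitivity of glc7-12, as it does that of rsp5-1. Thus b is large, and the parent's gene list would be mostly random. Either allele combined with a vma deletion grows very poorly there at 37°C, so the double mutant may support a selection.

First plate empty-vector versions of wild type, both single mutants and the double on buffered and unbuffered YEPD at 25°C and 37°C. The evidence for suppression is qualitative, so measure your own background. Select the parent on unbuffered plates and the double at pH 5. Because the media now differ, retest each plasmid in both strains before calling it specific.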